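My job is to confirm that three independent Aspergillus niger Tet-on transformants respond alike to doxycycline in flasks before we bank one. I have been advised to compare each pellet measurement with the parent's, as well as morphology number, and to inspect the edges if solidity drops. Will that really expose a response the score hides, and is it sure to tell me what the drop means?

Yes, separate measurements expose changes that cancel in the score. Morphology number is known to stay level in one inducible A. niger mutant because solidity declines as pellets get rounder. Matching scores therefore cannot establish that my transformants behave alike.

Edge inspection is less certain. It is worth doing before I call lower solidity deterioration, but it has no proven accuracy.

I will compare diameter, area, aspect ratio and solidity with the parent's at each dose, review the edges blind, and bank a transformant only if those responses agree across all three.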